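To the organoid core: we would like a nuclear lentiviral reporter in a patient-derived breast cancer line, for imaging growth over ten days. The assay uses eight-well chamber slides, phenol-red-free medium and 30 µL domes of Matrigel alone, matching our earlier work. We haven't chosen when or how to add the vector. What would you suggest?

Thanks for the details. Whenever a particle must cross a gel, we ask exactly what is in it, because a blend may admit what its main ingredient excludes. Matrigel mixed 1:1 with 0.5 wt% alginate microgels lets nearly 90% of these organoids be labeled after setting, probably by improving access. Judging that blend by Matrigel or bulk alginate would badly understate the yield.

That gain requires the microgels, and your domes contain none. Matrigel's own reputation therefore applies, and vector added over set domes would label almost nothing. Use the standard route: release the organoids, transduce them in suspension, select the labeled cells, and then embed them in your 30 µL domes.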